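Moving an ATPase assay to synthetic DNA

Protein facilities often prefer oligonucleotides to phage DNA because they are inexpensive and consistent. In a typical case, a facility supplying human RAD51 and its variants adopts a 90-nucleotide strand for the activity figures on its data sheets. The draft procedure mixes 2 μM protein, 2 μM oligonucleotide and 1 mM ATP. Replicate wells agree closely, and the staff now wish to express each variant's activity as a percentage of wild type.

First convert strands to nucleotides. Here, 2 μM of a 90-mer supplies 180 μM nucleotides, or 90 per protomer, whereas a protomer occupies only three. On long ssDNA, such a surplus pushes wild type beyond its best rate and can cost it approaching half its activity. Variants may lose less, which inflates their percentages however precise the replicates are.

The stoichiometric starting concentration is:

strands (μM) = 3 × protein (μM) / strand length

This gives about 0.067 μM. Because the decline is known from long circular DNA, its presence and position must be determined afresh on an oligonucleotide. With protein and ATP fixed, test every product at 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, alongside the draft condition.

Write the wild-type optimum into the procedure, and list absolute rates with and without DNA beside each percentage. Any variant that peaks at a higher ratio may bind or assemble poorly. Confirm its concentration, assay binding independently and print its entire curve.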